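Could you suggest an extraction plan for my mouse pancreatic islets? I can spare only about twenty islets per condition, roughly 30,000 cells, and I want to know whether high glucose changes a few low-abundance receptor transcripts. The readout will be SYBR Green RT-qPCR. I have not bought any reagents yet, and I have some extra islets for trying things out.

Genomic DNA amplifies just like cDNA, and multicopy repeats betray amounts too small for ordinary gene assays. Buy RNeasy Plus Micro, whose gDNA Eliminator column alone removes nearly all of it at low input. RNAqueous Micro's DNase can leave DNA that even another digest fails to finish. Evidence for this ranking is limited, so check your spare islets. Run 2 ng of RNA without reverse transcription against a mouse repeat and a reference gene, using genome-compatible primers and water controls. Faint repeat signal alone is acceptable. If the gene amplifies too, add heat-labile double-strand-specific DNase and retest.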